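A hasty reader credits zinc whenever the metal-binding drug TPEN stops a process and added zinc restores it. However, TPEN also strips copper from cells. Added zinc occupies the drug and prevents that too, so the rescue is expected whichever metal matters.

Likewise, a rising chloride signal in neurons given a chloride channel blocker is easily dismissed as an artefact. But the blocker also shifts membrane voltage, probably driving chloride through routes still open. In both cases, a drug's second action feeds the very measurement used to study its first.

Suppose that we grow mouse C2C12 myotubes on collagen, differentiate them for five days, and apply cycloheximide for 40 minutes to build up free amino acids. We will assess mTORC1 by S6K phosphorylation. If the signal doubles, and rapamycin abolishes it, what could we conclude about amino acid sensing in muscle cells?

This plan also treats a broad intervention as a single change, so every consequence would be booked under one name.

| Drug | Intended change | Accompanying change |
|---|---|---|
| TPEN | Zinc falls | Copper falls |
| Channel blocker | One chloride route closes | Voltage shifts |
| Cycloheximide | Amino acids accumulate | Unstable mTORC1 inhibitors decay |

Both changes in the last row could increase phosphorylation, so the doubling may overstate sensing. Rapamycin, like the zinc rescue, works under either explanation.

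The protein to watch is NPRL2, part of the inhibitory GATOR1 complex. In human cells, cycloheximide depletes its tagged, overexpressed form with a half-life of about 15 minutes. A contribution in myotubes is only a suspicion, but the result would establish no more than a response to blocked translation.

To check, follow NPRL2 with a validated antibody at 0, 5, 10, 15 and 30 minutes, asking whether amino acids and phosphorylation rise before it falls. To test sensing itself, omit the drug, and start with 50 minutes of amino acid starvation followed by 10 minutes of add-back.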